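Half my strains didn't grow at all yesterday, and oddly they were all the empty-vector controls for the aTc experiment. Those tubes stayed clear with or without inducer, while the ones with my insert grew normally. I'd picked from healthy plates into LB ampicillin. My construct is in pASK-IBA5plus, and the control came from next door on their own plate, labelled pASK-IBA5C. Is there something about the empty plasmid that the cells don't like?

It's almost certainly the wrong antibiotic. The C in pASK-IBA5C denotes chloramphenicol resistance, whereas pASK-IBA5plus carries ampicillin resistance. Next door's plate presumably contained chloramphenicol, which is why the colonies looked healthy.

To confirm, pick one colony into both LB ampicillin and LB with 25 to 30 µg/mL chloramphenicol. Only the latter should grow.

For the experiment, get empty pASK-IBA5plus and transform it into your own host strain, since a different antibiotic or background could change growth by itself. Meanwhile, your plasmid-free host, grown without antibiotic and with or without aTc, will show whether the inducer alone has any effect. Even if it has none, aTc added at inoculation can slow empty-vector cells, so try inducing at OD600 0.5 and check that this control grows normally.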